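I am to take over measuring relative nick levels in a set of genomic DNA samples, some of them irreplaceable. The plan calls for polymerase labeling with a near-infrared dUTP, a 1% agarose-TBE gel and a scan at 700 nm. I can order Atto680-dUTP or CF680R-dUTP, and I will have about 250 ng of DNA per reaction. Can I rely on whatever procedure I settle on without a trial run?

The main thing I need is evidence that the band's fluorescence is incorporated label. Dye stocks can contain fluorescent impurities that run at or near genomic DNA, so simply running the free nucleotide away is insufficient. Shared background would make my samples look more alike than they are. The experience behind this is limited, but CF680R-dUTP is affected consistently and Atto680-dUTP in some batches.

Atto680 works with 100–500 ng, so I'll start with it, using spare DNA.

1. I'll prepare a reaction with DNA and the usual dye but no polymerase, and run it unpurified beside labeled DNA representing my weakest sample. Every new batch gets this check.
2. If the control's fluorescence at or near the DNA is negligible by comparison, I can load directly. Otherwise, stopped reactions and controls go through P30 gel-filtration spin columns. With CF680R, I would use columns routinely.
3. I'll confirm any cleanup with a no-polymerase control that has been through the column. If background persists, I'll try another batch or dye and check again.
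4. I'll scan at 700 nm, then stain, and divide each band's fluorescence by its DNA signal.
5. I'll check linearity with mixtures of heavily nicked and control DNA, and report values relative to the control DNA.

Which parts can I trust in advance? The control's logic holds, because fluorescence without polymerase is background however it gets there. I don't need to know what the material is. Normalizing to the DNA in the band also accounts for column losses, and I can plan on the column as a workable cleanup.

I can't know beforehand whether my batch is clean, whether the column removes enough for my faintest sample, or whether my response is linear. I'll settle those on spare DNA, and commit the irreplaceable samples only after those checks pass.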